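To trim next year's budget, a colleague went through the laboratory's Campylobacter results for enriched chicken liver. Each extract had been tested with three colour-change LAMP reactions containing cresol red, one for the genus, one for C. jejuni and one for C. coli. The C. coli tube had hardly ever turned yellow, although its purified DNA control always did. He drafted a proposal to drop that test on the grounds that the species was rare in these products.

The review pointed out that a rare organism and a poorly visible reaction would leave the same record. Cresol red changes only after enough acid accumulates. In liver extract, the C. coli primers might generate product without reaching that point, even while the other two sets and the clean control turn yellow. Nobody had checked, so the records could not yet justify the cut.

The reviewer's main request was to run C. coli qPCR on the stored genus-positive extracts, including those already positive for C. jejuni, since both can be present. Colour sensitivity is the number positive by both tests divided by all qPCR positives, and should carry a confidence interval. With few positives, a nonsignificant difference would not show that the tests are equivalent.

She also asked for all three assays to be checked in target-free liver, spiked in replicate at tenfold levels spanning 1 to 10,000 CFU before enrichment. Comparing colour with gels of the same tubes and with qPCR would separate unseen product from poor amplification. The proposal should then be reconsidered using the confirmed frequency.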